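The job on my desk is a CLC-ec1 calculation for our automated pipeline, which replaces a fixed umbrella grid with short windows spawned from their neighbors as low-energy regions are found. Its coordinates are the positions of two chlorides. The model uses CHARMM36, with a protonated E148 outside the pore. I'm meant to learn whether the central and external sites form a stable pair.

A chloride map for this system depends on the F357 rotamer, despite the contact being a backbone one. The paired state is a minimum with χ1 kept near −160°, and it is absent near −70° or with χ1 free in short windows. Automatic window placement does nothing to guarantee torsional averaging, since each child begins in its parent's rotamer.

I'll run the pipeline twice, restraining one rotamer each time and making sure both runs cover the paired state. I'll use 0.5 Å spacing, 20 kcal/mol/Å² ion springs and 500 ps windows, keeping the last 450 ps. Each output describes only its own rotamer.

Because ion loading shifts the torsional preference, I also want χ1 profiles for every occupancy, begun from both sides, every 10° at 20 kcal/mol/rad². They give me a consistency test, albeit one not benchmarked against others.

For the stability answer, I'll add χ1 as a third biased coordinate. Once runs seeded from both rotamers agree, I'll sum the Boltzmann weights over χ1 and report the resulting map.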